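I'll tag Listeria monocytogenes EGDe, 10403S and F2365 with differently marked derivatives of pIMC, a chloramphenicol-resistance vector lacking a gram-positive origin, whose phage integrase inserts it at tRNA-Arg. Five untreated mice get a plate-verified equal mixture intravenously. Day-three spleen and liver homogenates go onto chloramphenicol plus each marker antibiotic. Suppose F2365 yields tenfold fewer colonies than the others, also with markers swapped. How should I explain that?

Let's work out what a colony requires. A bacterium has to survive and multiply in the mouse, keep its tag, and then grow on our plates. We started with equal viable numbers, and all three strains shared each host, so the deficit arose somewhere along that path.

Could F2365 be losing its tag? The vector has no gram-positive origin, so an excised copy would be diluted away without selection. But to produce this result, about 90% of F2365 would have to lose it within three days while the other strains kept theirs. Over a few tens of generations, that means very roughly 5–10% loss per generation. Site-specific phage integration is normally far more stable than that, since efficient excision generally needs an additional phage factor that the vector doesn't supply. All three strains also carry the same backbone at the same locus. Loss is very unlikely to come near tenfold.

Could a marker impose a cost or plate poorly? The deficit would then follow the marker, whereas ours stays with F2365 after swapping. Recovering the expected proportions from the inoculum also argues against a general plating defect in that strain.

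We should therefore read this as a real competitive disadvantage of F2365 in mouse spleen and liver, with a competitive index of about 0.1 relative to EGDe and 10403S. It could reflect poorer initial seeding, greater killing or slower growth, which a single day-three count cannot separate. F2365 is known to carry several truncated genes, including inlB, which encodes an invasion protein, so a strain-specific defect is plausible, although this experiment doesn't identify the cause. We'd keep the conclusion to this isolate in mixed intravenous infection, without extending it to serotype 4b generally or to oral infection in people.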